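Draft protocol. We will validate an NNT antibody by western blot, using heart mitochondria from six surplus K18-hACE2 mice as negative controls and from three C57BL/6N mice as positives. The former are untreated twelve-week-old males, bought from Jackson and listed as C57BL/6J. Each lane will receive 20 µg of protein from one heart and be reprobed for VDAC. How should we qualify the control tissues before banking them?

Comments. A blank lane might merely reflect a poor mitochondrial preparation, but the VDAC reprobe covers that.

The weaker point is that the negatives are defined by a strain name. When a line begins as a hybrid and is then bred toward one parent, it takes that parent's name, although stretches of the other genome can survive. The name describes most loci and guarantees no particular one.

C57BL/6J has a deletion in Nnt, but K18-hACE2 was founded on C57BL/6J × SJL/J, and SJL/J has the intact gene. A carrier among your negatives would give a real NNT band. You would read it as cross-reactivity and might discard a good antibody.

K18-hACE2 mice from Jackson cannot be assumed to carry the deletion. Intact Nnt can run through an entire cohort, probably as a remnant of that founding cross, so qualify each heart as follows.

1. Save an ear punch from every donor, and keep the preparations separate.
2. Run a PCR that distinguishes the intact and deleted alleles, with known DNA of each type alongside.
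3. Bank only homozygous deletion hearts as negatives. Expect full-length NNT from any carrier, including a heterozygote.
4. If none qualifies, obtain tissue from verified deletion homozygotes.
5. Label every tube with its Nnt genotype, separately from the supplier and strain name.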